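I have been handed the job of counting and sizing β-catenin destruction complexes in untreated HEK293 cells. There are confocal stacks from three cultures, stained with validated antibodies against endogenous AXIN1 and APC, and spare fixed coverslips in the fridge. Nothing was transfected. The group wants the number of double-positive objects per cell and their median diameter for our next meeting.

A quick count could report one giant complex per cell, inflating size and missing dispersed complexes. HEK293 cells make adenoviral E1B-55k, which collects endogenous AXIN1, APC, DVL2 and tankyrase into typically one perinuclear aggregate of 1–4 µm. That needs no transfection, and good antibodies will faithfully stain it.

Above all, I need an E1B-55k co-stain on the spare coverslips. Labs differ in how readily they see these bodies, so I will count ours, without condemning anything for its position or size alone.

I will threshold E1B-55k against cells that lack it, segment in 3D and fill enclosed holes, since it forms a shell around the core. Resolution and registration error will set the margin. AXIN1/APC objects overlapping the mask get their own column and come out before I threshold dimmer foci.

Then I will compare two independent E1B-55k siRNAs with a control, immunoblot at about 72 hours and score at least 100 cells per condition, including diffuse signal. Leftover foci are only candidates, and my conclusions must also hold in an unrelated line without E1B-55k.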